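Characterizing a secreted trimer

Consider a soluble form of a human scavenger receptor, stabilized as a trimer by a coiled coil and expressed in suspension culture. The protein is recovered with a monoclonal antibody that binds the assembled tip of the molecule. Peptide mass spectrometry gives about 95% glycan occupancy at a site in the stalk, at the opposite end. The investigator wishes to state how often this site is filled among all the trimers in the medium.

This question requires material purified by tag capture and size exclusion. An antibody that depends on conformation or glycans selects a subset of molecules and can overstate occupancy by some 20 percentage points or more, even at remote sites. Express a His-tagged receptor, capture it on nickel resin, and isolate the trimer peak. Report the site's glycosylated peptide signal divided by its combined glycosylated and unglycosylated signals. Because the bias is sparsely documented, check its size by purifying part of each harvest with the antibody. The original 95% describes only the antibody-bound fraction.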